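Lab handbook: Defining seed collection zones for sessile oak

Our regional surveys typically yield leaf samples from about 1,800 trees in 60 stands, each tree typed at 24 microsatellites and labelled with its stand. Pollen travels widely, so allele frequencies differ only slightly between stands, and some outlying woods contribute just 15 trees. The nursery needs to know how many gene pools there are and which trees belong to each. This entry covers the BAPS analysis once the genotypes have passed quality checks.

1. Cluster whole stands first, using the option for groups of individuals. Try ten runs with the maximum number of clusters, K, at 30. Arranging 60 stands is a far easier search than arranging 1,800 trees.

2. Write down the best log marginal likelihood (logML). This is the score to reach, because any grouping of stands is also a grouping of trees. Keep the trees, loci and likelihood model identical so that scores are comparable. With a uniform prior, the odds favouring partition A over B are exp(logML_A − logML_B).

3. Cluster single trees in replicate runs and compare scores. A best logML below the stand score proves that the search fell short, even if every run agrees and returns far fewer clusters than allowed. K also limits how finely the trees are divided at the start, so a small gene pool can stay buried in a larger one every time.

4. Raise K in big jumps, such as 100, 300, 500 and 800, to give the search a finer start. Stop only when the score has reached the stand score and no longer improves. Levelling off below it does not count. These values rest on limited experience with BAPS 5, so let your scores decide how far to go.

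5. If your version permits, also start a tree-level search from the best stand partition. This preserves small groups already found and can work with a modest K.

6. Keep the top-scoring partition and check whether both routes group the same trees. Inspect small clusters for close relatives, since a family can score well without being a population. Even the winning partition may not be the global optimum.

7. Estimate admixture last, because it depends on the chosen clusters. Report every K tried and the scores at both levels.

For plantations of mixed origin, the stand score is a weak check, so rely on raising K.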